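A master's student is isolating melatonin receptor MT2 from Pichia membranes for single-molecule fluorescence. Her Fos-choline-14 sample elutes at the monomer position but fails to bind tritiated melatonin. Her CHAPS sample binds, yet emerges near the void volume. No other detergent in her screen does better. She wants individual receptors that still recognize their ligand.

**1. What should she put in her next buffers?**

She should use both detergents, extracting with 0.25% Fos-choline-14 plus 0.1% CHAPS (w/v) and running the affinity and sizing columns in 0.1% of each. Ligand stays at 1 µM, and cholesteryl hemisuccinate at a tenth of the detergent mass. Fos-choline-14 separates the receptors, and the small dose of CHAPS protects binding.

**2. CHAPS forms micelles at about 0.5%. Why not use at least that much?**

The micelles already come from Fos-choline-14, so that threshold is no requirement here. In her column buffer, 0.5% CHAPS would be a fivefold excess, which favors the large complexes she is trying to escape. CHAPS should not outweigh Fos-choline-14 at any stage of purification.

**3. How should she verify and refine the conditions?**

The recipe rests on MT1 alone, so she should measure binding and negative-stain particle size in the monomer fractions. Binding by itself cannot exclude oligomers. To refine it, she leaves Fos-choline-14 unchanged and finds the least CHAPS that sustains activity.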